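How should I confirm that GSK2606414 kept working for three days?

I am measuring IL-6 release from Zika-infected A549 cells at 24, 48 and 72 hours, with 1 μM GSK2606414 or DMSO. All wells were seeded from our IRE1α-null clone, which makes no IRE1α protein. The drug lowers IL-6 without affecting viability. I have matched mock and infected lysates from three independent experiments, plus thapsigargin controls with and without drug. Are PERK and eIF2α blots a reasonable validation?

Yes, the usual panel suits your experiment.

It falls short when the cells have IRE1α signaling to lose. In ordinary Zika-infected A549 cells, GSK2606414 can partially lower IRE1α phosphorylation at 48 and 72 hours while sparing it at 24, and titration may not separate that effect from PERK inhibition. Those cells need phosphorylated and total IRE1α blots at every harvest. Your clone makes no IRE1α, so reduced IRE1α phosphorylation cannot explain the difference between your drug and DMSO wells. You can go ahead as planned.

1. Run mock and infected lysates, with and without drug, from all three harvests. Include the thapsigargin pair and probe a loading control.

2. Probe PERK. Thapsigargin should produce a slower-migrating band that the drug prevents. Confirm that infection produces this band in the DMSO lanes, then look for its loss with drug at each time.

3. Probe phosphorylated and total eIF2α, and divide the first signal by the second to get R. Percent inhibition at each time is 100 × (1 − R with drug / R with DMSO). Apply a paired test to the log ratios from your three experiments, and inspect the totals separately.

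4. Base your verdict on PERK itself. Phospho-eIF2α may barely move at 24 hours and fall only partly afterward, probably because other kinases also phosphorylate it.

5. If you add ATF4 or CHOP, interpret them only at times when infected DMSO wells show them. Both can fade while PERK remains phosphorylated.

If the slower band is missing from the treated lanes throughout, report that PERK stayed inhibited over the period in which IL-6 fell in this clone. You would need an ATF6 cleavage blot only if you also wanted to say that the ATF6 arm was spared.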